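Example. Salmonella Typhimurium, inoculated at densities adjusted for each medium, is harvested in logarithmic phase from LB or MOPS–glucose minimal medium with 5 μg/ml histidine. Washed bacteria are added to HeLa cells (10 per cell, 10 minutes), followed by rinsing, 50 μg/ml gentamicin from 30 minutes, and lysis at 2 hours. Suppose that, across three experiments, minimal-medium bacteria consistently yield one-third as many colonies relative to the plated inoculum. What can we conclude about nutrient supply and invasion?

If the inference of reduced invasion proved wrong despite sound inoculum counts, the fault would lie between adding bacteria and plating the lysate, since colonies reflect contact, entry and subsequent survival together.

Minimal-medium bacteria might enter equally well but multiply more slowly inside. Explaining a threefold gap would require about 1.6 extra doublings by the LB bacteria. Intracellular replication is only beginning at 2 hours, so this is unlikely to dominate. Differential killing would have to remove an additional two-thirds of internalised bacteria, also unlikely so early in HeLa cells.

The inoculum plates also cannot reveal the physiological state at harvest. Invasion genes and motility respond to density, oxygen and osmolarity as well as nutrients, potentially by severalfold. Adjusting the inocula and harvesting both cultures in logarithmic phase limits the growth-phase difference, although the comparison remains one between whole media.

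The supported conclusion is that growth in this minimal medium leaves Salmonella about one-third as invasive as growth in LB during a 10-minute exposure. This is consistent with richer nutrition promoting invasiveness, without identifying a nutrient or separating reaching the cells from entering them. Adding amino acids back to the MOPS medium, at matched harvest density, would test the nutritional explanation directly.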